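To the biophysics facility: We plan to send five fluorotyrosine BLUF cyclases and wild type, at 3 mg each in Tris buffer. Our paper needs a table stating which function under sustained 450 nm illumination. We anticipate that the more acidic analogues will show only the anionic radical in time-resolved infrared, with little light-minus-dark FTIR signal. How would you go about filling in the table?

Your table concerns a level reached during prolonged stimulation, whereas the data you anticipate describe a single kick and a before-and-after change. The level depends on how slowly a state empties as well as how readily it fills. It also includes any starting population, which a difference leaves out.

With a lit state lasting seconds, your lamp may populate what the laser cannot reveal, and cyclase that is active beforehand may leave no FTIR trace. Those are the likely, though unconfirmed, reasons that a variant with your anticipated spectra can have close to normal catalytic efficiency. Scoring from infrared could put a false "inactive" in the table, and acidity is no dependable substitute.

We would fill every row from enzyme kinetics. First we'll compare visible absorption in darkness and during illumination, since even a partial flavin red shift is a useful sign of function. All six proteins will then go into an ATP titration under continuous 450 nm light, with pyrophosphate release coupled to NADH loss at 340 nm. We'll cross-check against quenched reactions that receive coupling reagents after the light is off. Please allow columns for the shift, absolute dark rate, kcat, KM and kcat/KM.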